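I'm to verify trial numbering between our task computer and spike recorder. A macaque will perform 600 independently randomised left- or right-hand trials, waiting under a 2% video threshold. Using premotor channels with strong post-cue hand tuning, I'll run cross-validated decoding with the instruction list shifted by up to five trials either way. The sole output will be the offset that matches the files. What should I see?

This uses activity from a nominally motionless period, and a threshold leaves small, condition-linked behaviour untouched. Tiny movements of the instructed hand may well contribute to the tuning. Were I calling it selection, I'd first decode the instruction from each animal's accepted-trial motion and look for the tuning where motion was uninformative.

But that error needs a claim about where the signal comes from, and I'm asking only which trial it belongs to. A cue-evoked twitch belongs to the same trial as its cue, so any activity it adds points to the same alignment.

I expect a clear accuracy peak at the true offset, with other shifts near chance. I'll run the ordinary decoding and match the files at that peak.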